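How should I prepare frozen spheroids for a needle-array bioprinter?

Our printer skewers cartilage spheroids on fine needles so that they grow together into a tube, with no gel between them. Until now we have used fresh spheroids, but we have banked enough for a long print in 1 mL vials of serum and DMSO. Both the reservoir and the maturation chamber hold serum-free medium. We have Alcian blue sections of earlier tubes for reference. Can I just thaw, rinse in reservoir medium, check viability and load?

Rinsing in the destination medium is the standard move, but it strips away protein along with DMSO and can leave each spheroid with a dead skin. Your needles then hold skin against skin, just as a mould would. The tube may retain glycosaminoglycan-poor lines through weeks of maturation, although the living cores give a reassuring viability figure.

Do the exchange before loading, with warm liquids. Thaw at 37 °C, then put each vial's contents through 10 mL of DMSO-free medium at 90% serum. That takes out the cryoprotectant without a protein crash. Allow five minutes at 50% serum and five more at 10%, and finish by washing and resuspending in reservoir medium. Mature the tube at 2% oxygen, because 20% also weakens staining at contacts.

Oncotic shock is only the presumed cause, and the data are sparse. Print short test pieces from step-washed, directly rinsed and fresh spheroids, keeping donor, age and oxygen equal. Check surfaces by confocal live/dead imaging with an ethanol-killed control, and compare contacts and Alcian blue area after fourteen days.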